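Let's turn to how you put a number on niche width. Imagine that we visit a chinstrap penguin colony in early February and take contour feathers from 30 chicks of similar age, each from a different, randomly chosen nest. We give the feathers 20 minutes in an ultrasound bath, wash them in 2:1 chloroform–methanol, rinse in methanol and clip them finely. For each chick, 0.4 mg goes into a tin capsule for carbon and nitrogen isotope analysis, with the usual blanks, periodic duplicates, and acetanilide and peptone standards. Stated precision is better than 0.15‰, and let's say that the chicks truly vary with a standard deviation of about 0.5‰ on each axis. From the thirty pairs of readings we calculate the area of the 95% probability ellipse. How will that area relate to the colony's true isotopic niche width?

Let's start with the true ellipse. With uncorrelated axes, its area is π × 5.99 × 0.5 × 0.5, or about 4.7‰². Measurement error adds at most 0.15², or 0.0225, to a biological variance of 0.25. We therefore inflate the area by up to 9%, against sampling uncertainty of roughly 19% with thirty chicks.

Could we run short of material and lose that precision? Our 0.4 mg of keratin supplies roughly 180 µg of carbon and 60 µg of nitrogen, both within the normal working range.

Could one faulty reading stretch the ellipse? To add even 20% to the area, we need an error of about 2‰ on one axis, over thirteen times the stated precision. That is unlikely with washed, finely clipped feathers, and we would see such a point and rerun it.

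So we expect about 5‰², give or take roughly 1‰², against a true 4.7‰². Our area is a sound estimate of the colony's isotopic niche width, as recorded in its chicks during feather growth, with a slight upward bias smaller than the sampling uncertainty.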